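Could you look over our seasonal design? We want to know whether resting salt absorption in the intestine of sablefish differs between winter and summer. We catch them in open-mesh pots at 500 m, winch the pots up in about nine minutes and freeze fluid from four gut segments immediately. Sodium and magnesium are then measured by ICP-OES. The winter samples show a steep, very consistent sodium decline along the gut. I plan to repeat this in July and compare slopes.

Those slopes could credit the intestine with a gradient made by your winch. Rapid ascent probably drives seawater into the gut, even without a swim bladder, raising anterior sodium and diluting magnesium. Whether pots reduce this is uncertain, so keep a deck group as your capture comparison.

In each season, including another winter, transfer most fish into aerated seawater at bottom temperature. Sample at intervals from about nine days until values stop changing, always after at least four days without food or handling. Confirm that gut and plasma osmolality nearly agree, then compare seasons using the recovered fish.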